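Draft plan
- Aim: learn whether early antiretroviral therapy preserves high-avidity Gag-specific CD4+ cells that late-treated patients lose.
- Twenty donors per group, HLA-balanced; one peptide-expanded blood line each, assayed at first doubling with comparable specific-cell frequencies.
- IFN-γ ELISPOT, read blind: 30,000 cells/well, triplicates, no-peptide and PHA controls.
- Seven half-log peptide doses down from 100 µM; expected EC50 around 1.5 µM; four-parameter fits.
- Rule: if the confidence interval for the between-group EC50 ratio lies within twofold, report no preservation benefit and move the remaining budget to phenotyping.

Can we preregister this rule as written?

Seven half-log doses down from 100 µM end at 0.1 µM. That brackets an EC50 of 1.5 µM well, so the fits should describe the bulk response. Blind reading, HLA balance and comparable specific-cell frequencies remove several obvious biases, and requiring the whole confidence interval to lie within twofold stops noisy data from passing as equivalence.

Your hypothesis, though, concerns the loss of a particular subset, while an EC50 describes the midpoint of all responding cells. Suppose a tenth of the specific cells in early-treated donors respond at 10 nM, and late-treated donors have lost every one. Those cells would be almost fully activated at your lowest dose. A four-parameter fit could absorb them into its lower plateau and return about 1.5 µM for both groups. You would then report no benefit despite complete loss of the cells you care about. Adding lower doses would reveal them, but would not repair the rule, because such a minority barely moves the overall midpoint.

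Expansion adds a separate risk. Each line contains whichever cells grew at your stimulating concentration. Generous peptide recruits low-avidity cells and can overstimulate or kill the most sensitive ones, pushing both groups towards the same EC50. Assaying at first doubling limits that drift, but rare specific cells may have divided many times before the whole culture doubles. Similar final frequencies do not show that their original proportions survived.

So I would not preregister this rule. Make the primary endpoint the background-subtracted response at a prespecified low dose as a fraction of the maximal response, extending the titration to about 0.1 nM and setting the equivalence margin on that fraction. Before fixing the protocol, compare it in expanded and unexpanded cells from a few donors per group, plating enough cells to count rare responders. If expansion retains the sensitive fraction, use the lines. If it distorts it, measure directly ex vivo, and if ex vivo counts are too sparse to tell, restrict any negative conclusion to expanded lines, leaving preservation in patients unresolved.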